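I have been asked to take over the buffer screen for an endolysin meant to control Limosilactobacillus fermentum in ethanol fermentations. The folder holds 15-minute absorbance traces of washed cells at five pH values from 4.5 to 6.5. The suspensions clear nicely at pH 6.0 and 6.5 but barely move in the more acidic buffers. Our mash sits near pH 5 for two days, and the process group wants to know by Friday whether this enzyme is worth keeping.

These traces come from cells scattering less light once they burst. Wall damage may have to build up first, although that explanation is unproven. Either way, an unfavorable buffer can produce a long flat stretch followed by a steep fall. Fifteen minutes at pH 5 might show only the flat stretch, and an hour's delay could be tolerable in a two-day process. Above all, then, I need a longer recording.

1. I will run every pH for at least three hours, continuing if anything has yet to level off. That duration is borrowed from thin evidence on another enzyme, so my slowest condition will decide whether later runs can be shorter.

2. I will start the cells near OD 0.6 and hold the dose constant, since it changes the delay. Each buffer gets enzyme-free wells. If the enzyme depends on cysteine, I will add parallel wells with 10 mM dithiothreitol, without treating rescue as proof of oxidation.

3. I will shake briefly every five minutes and read each minute, or faster initially if pH 6.5 gives too few points.

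4. After correcting for each buffer's own decay, I will fit finished curves to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. The curve drops from A1 to A2, with midpoint t0 and width τ.

5. I will plot lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ), separately against pH. Where the fall is immediate, I will measure the steepest slope directly and mark the lag unresolved.

6. I will look over the raw traces, because correction can create differences in final OD. I will also plate treated and untreated cells at one and three hours to see whether killing catches up.

If pH 5 still gives nothing, Friday's report will say that I saw no lysis at that dose within the recorded time.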